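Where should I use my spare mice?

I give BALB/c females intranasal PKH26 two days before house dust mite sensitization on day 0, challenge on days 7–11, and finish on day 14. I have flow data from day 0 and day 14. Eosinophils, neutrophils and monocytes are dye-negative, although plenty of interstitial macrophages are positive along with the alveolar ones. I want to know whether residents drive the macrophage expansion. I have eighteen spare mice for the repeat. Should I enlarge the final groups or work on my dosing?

Best answer: Use them during the challenge week. That is when dendritic cells in allergen-exposed lungs can become PKH26-positive, and the signal may be gone by day 14. If they spill into your macrophage gate, you will overestimate the resident contribution. Your negative populations cannot exclude this, because they can stay dark even while dendritic cells hold dye.

Take nine mice on day 8 and nine on day 11 or 12. Each time, use four labeled mice given allergen, four labeled mice given saline, and one given allergen without dye to define autofluorescence. Those days should span the macrophage surge and its decline. The peak of uptake isn't established, so don't stop after one clean day.

Keep one panel for all harvests. Gate monocytes, eosinophils, neutrophils, both macrophage compartments and, explicitly, dendritic cells. CD11c, CD11b and MHCII won't distinguish them from interstitial macrophages, so use their low CD68, or CD64 and MerTK, before opening the dye plot.

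For every gate, record the number of positive cells and that number divided by the gate's total. Either alone can mislead, because the dendritic cell pool may shrink when challenges start.

Your dosing may well be fine. With 75 µl of 13 µM dye, expect roughly four fifths of each macrophage gate to label, and calculate your own baselines from day 0. Some apparent interstitial labeling could be alveolar contamination, which adding Siglec-F will help you assess. If numbers later rise while the labeled fraction holds, suspect local proliferation and stain for Ki67. If the fraction drops, consider recruitment or dye dilution.

You pass if the non-macrophage gates stay near controls during the challenges. Otherwise, tighten the dendritic cell exclusion, see whether your conclusion holds, and support residency with something besides dye. This advice rests on limited evidence, and engulfment of labeled cells is only the presumed route.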